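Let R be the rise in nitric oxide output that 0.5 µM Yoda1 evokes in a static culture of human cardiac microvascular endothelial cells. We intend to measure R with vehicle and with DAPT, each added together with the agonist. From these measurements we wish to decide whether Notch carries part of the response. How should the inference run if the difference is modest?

Yoda1 opens Piezo1 and produces a calcium signal C, which may affect output through Notch activity N or through other routes. Write R = f(C, N).

Vehicle gives f(C₀, N₀). Testing the pathway requires f(C₀, N_blocked). But DAPT also lowers calcium here, to about 0.7C₀ on limited evidence. The observed loss is therefore:

[f(C₀, N₀) − f(C₀, N_blocked)] + [f(C₀, N_blocked) − f(0.7C₀, N_blocked)].

Only the first bracket measures the pathway's contribution. The second could be zero or could account for the whole modest loss. Because f need not be proportional to C, subtracting 30% cannot separate them.

We must instead remove the second bracket experimentally. Measure C as the area under the baseline-subtracted fura-2 340/380 ratio, for each inhibitor and vehicle, with matched doses, matched timing and agonist-free controls. Then measure R with 5 µM GI254023X, an ADAM10 inhibitor that suppresses Notch1 cleavage here without detectably altering C, and confirm that cleavage is blocked.

It follows that, when DAPT lowers C, we credit the pathway only if a blocker that preserves C also lowers R. If DAPT alone lowers R, we declare the test inconclusive.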